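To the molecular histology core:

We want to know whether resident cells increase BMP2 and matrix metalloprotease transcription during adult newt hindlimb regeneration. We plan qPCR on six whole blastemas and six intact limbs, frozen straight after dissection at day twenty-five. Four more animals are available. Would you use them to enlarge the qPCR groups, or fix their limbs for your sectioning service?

Thanks for asking before you collect. Your measurement pools everything in the specimen, whereas your claim concerns only part of it. When an ignored contribution differs between groups, it passes for the effect of interest, however many replicates you add. Rehydration scores have this weakness: intake minus urine counts stool water as retained, flattering a drink that loosens the bowels.

Here the unequal extra is blood. More qPCR could give you a very precise increase that you would wrongly assign to resident cells.

Newt erythrocytes have nuclei, can express BMP2, TGFβ1 and matrix metalloproteases, and can crowd the vessels of adult blastemas. Not every lab finds the same thing, so we should check in your animals.

Please choose sections, and collect blood as well. We'll assay it beside your tissues. If it is positive, we'll wash the cells on a 15 µm mesh, spin those retained through 30% Ficoll at 100 g for 20 minutes, verify erythrocyte purity, and retest with controls lacking reverse transcriptase. Fix both regenerating and intact limbs at day twenty-five for in situ hybridization, and we'll score erythrocytes and resident cells separately.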